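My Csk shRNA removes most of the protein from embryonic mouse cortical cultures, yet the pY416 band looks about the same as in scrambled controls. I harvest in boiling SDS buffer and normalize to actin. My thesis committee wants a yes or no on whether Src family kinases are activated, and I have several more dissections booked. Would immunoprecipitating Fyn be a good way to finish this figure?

**Accepted answer:** Immunoprecipitation would still combine Fyn from the plasma membrane, where Csk acts, with perinuclear Fyn that encounters little Csk. The second pool is probably hiding a response in the first, so your flat band does not establish a no.

On fresh, intact cultures, apply 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C, then rinse twice with 50 mM glycine in PBS. Replace the boiling SDS with cold 1% Triton X-100 buffer containing protease and phosphatase inhibitors. This swap is essential because the kinases only reach the beads by holding on to biotinylated surface proteins. Set aside some cleared lysate and pull down the rest with streptavidin.

Blot both fractions together, using consistent proportions and unsaturated loads. Divide bead pY416 by input pY416, express that relative to the paired scrambled culture, and test the fold changes against one. More bead signal over a steady input points to local activation.

This approach has limited validation, so include a no-biotin dish and probe total Src and Fyn to see whether you simply recovered more kinase.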